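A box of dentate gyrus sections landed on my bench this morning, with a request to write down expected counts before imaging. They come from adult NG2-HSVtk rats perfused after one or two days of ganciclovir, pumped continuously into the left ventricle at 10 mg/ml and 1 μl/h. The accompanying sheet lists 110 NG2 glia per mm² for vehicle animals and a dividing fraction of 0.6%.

I am tempted to start from 0.6%, since the drug mainly kills dividing cells. But that figure was measured before anything died. These glia replace missing neighbors by dividing, so each round of killing probably supplies the next round's targets. Two days seems sufficient to involve nearly all of them, and I should not hedge toward partial loss.

The rats received 10 × 1 × 24 = 240 μg per day. For one day, I will predict about 85% loss, or 110 × 0.15, which is roughly 17 per mm² with plenty of spread. For two days, I will predict over 99% loss, meaning about one per mm² at most.

At the microscope, I will accept only NG2-positive cells with Olig2-positive nuclei, so that debris and pericytes stay out of the tally. I will record the left side separately because it should be more depleted. I will also look for extra Olig2-only cells, which would suggest marker loss.

Other groups have had mixed outcomes, so these predictions stay provisional until I have checked them by blinded counting.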